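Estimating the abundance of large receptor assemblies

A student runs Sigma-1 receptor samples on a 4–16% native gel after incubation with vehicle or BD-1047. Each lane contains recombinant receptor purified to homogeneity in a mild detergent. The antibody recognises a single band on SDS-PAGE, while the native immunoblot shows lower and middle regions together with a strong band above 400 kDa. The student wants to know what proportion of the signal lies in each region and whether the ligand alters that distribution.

These lanes contain purified receptor. A strong top band is suspect in heavily loaded RIPA cell lysate, where it can persist in knockout cells despite clean SDS-PAGE results. Here the other cellular material has been removed, and purified receptor can form real large assemblies in mild detergent. The student should therefore quantify all three regions as usual. Using an unsaturated exposure, subtract local membrane background, divide each region's intensity by the sum of all three in that lane, and compare vehicle with ligand across replicates. These proportions describe the preparation and do not establish subunit numbers.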